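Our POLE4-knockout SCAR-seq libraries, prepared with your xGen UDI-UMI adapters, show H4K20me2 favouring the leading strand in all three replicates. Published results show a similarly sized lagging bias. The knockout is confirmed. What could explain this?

A reproducible bias of the right size but opposite sign most likely means a strand convention is reversed, and the adapters are the first suspect. I would check these in order.

1. With xGen UDI-UMI adapters, read 1 is expected to be the complement of the captured EdU strand, swapping leading and lagging in every replicate. Count forward (F) and reverse (R) fragments by read 1 and use (R - F)/(R + F), the usual partition multiplied by -1. Correct only once, checking whether your script already uses read 2 or swaps strands.
2. The reference sign may be inverted. OK-seq directionality is normally (R - F)/(R + F) and positive to the right of initiation zones, where a correctly oriented lagging bias is negative.
3. You may have amplified the parental strand, which also reverses orientation and would cancel an adapter inversion. The alkaline supernatant contains the template, while the nascent strand stays on the beads. If you used the supernatant, reverse the assignment and amplify from the beads next time.
4. H4K20me2 may have been swapped with a new-histone mark such as H4K5ac. Check the index assignments.

Running the published FASTQs through your pipeline, allowing for their adapter design, quickly tests the script but not your adapters. The adapter inversion isn't firmly established, so confirm it with a control of known bias using the same adapters and pipeline. MCM2-2A should show strong leading H4K20me2. If it is also mirrored before correction, the sign is responsible and your libraries are usable. Otherwise, review the bench records.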